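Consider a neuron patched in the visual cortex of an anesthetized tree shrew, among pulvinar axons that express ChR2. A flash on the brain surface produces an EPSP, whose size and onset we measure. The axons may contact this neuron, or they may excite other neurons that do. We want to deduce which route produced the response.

A relay requires an intermediate neuron to spike. Direct release requires only depolarized terminals, which strong light (about 20 mW) apparently provides in vivo. Therefore, block spikes with 1 mM topical tetrodotoxin alone, confirm by current injection, and flash again. Surviving EPSPs are direct, provided no local neurons express opsin. Since release persists, the 4-aminopyridine rescue used in slices is unnecessary.

Relays also take time. Hence the pre-drug latency separating survivors from the rest, around 5 ms, classifies further cells without drugs under identical light. Support comes from mice, so verify this on a known pathway.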